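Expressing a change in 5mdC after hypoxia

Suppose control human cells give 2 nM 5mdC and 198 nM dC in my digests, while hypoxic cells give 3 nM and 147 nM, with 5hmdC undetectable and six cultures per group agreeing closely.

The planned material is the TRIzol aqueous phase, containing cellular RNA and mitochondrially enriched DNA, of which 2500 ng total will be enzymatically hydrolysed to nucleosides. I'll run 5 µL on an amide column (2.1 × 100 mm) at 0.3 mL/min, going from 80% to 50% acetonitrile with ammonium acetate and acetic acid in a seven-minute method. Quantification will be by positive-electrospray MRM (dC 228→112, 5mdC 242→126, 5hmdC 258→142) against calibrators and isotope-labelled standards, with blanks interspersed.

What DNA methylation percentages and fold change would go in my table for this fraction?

Your denominator should be total deoxycytidine, meaning dC plus 5mdC, since 5hmdC is undetectable. That is 200 nM in controls and 150 nM after hypoxia. The different totals are unsurprising when you load by total nucleic acid, and DNA input cancels within each ratio.

The main analytical question is whether RNA, plausibly in roughly hundredfold excess, contributes to those signals. Cytidine and 5-methylcytidine give the same base fragments as their DNA counterparts, but their precursors are at 244 and 258, each 16 units above the one you select. Their natural isotope peaks lie higher still, and in-source fragmentation mainly removes the whole sugar, so neither route gives appreciable 228 or 242. Although 5-methylcytidine shares a precursor mass with 5hmdC, it yields 126 instead of 142, and your empty 5hmdC channel fits that selectivity. The amide column adds separation, while co-eluting labelled standards correct for suppression. To erase your effect, interference would have to supply half the hypoxic 5mdC signal, which is implausible by these routes.

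The other consideration is where the DNA comes from. Nuclear DNA is much more heavily methylated than mitochondrial DNA, so it could contribute substantially, and a shift in their proportions could move the result. That would matter for a claim about the mitochondrial genome itself, but you are reporting the fraction as recovered, for which the calculation holds.

Enter 1.0% for controls (2/200) and 2.0% for hypoxia (3/150), a 2.0-fold increase, or 1.0 percentage point. Label the measure as 100 × 5mdC/(5mdC + dC) in the mitochondrially enriched TRIzol aqueous fraction.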